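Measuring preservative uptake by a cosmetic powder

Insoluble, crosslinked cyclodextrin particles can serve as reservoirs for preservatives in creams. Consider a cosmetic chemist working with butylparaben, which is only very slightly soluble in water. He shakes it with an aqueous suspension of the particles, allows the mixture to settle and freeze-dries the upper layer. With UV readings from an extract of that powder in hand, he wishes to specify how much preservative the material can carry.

A value obtained this way may say more about the preparation than about the carrier. Water promotes inclusion but leaves most of the preservative undissolved, and sampling the upper layer omits loaded particles beneath it. Full dissolution in ethanol, followed by recovery of the solid, can yield on the order of ten times the loading despite weaker binding.

After verifying that absolute ethanol neither dissolves the particles nor makes them sticky, suspend them at 5 mg/mL in a clear 10 mg/mL ethanolic solution of butylparaben. Two days of stirring in darkness at room temperature are followed by filtration and about three days of drying at 25 °C. For the UV assay, extract 20 mg in 10 mL of ethyl acetate, with an hour of sonication and overnight stirring. Express the result as 100 × preservative mass / carrier mass.

The approach rests on sparse evidence, so base the specification on parallel soaks in water, 50% ethanol and absolute ethanol, all recovered alike. Examine the best product beside a physical mixture, since visible crystals or a release burst suggest surface residue.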